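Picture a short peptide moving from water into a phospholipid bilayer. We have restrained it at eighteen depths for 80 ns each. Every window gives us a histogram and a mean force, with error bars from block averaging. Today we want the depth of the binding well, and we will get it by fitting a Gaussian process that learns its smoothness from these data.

You will be tempted to use those error bars as the noise. But the noise must also cover whatever your kernel cannot describe. Make it too small, and the length scale can collapse as the curve chases every bump, distorting your well. So add an unknown σf² to the covariance diagonal for all histogram free energies, and an unknown σd² for all forces. Sample both together with the length scale and amplitude, using broad priors on their logarithms. Expect noise larger than your error bars, however carefully you measured them.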